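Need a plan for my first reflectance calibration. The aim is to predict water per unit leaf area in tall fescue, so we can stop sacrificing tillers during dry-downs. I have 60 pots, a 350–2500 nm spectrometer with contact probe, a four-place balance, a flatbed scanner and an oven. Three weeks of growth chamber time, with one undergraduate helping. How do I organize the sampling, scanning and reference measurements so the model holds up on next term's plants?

I'd collect about 180 paired scans and water measurements across a staggered dry-down, reserving 15 pots for testing. Your target is equivalent water thickness: fresh minus dry mass, divided by fresh area.

Spend the first three days practicing on spare leaves. Check that blades fill the probe spot, and if they don't, use a matte black slit mask for every scan and white reference, next term included.

Keep 12 pots watered and stop watering the rest in three groups, about four days apart, tracking pot weights. Sample each pot three times, about 20 leaves per session, with wet and dry pots in every session so that date doesn't stand in for dryness. Cover the leaf ages, cultivars and stress levels you expect later.

Work one leaf at a time, with one person scanning and the other cutting and weighing:

- Warm up the instrument for 30 to 60 minutes, sample at a consistent time of day, and take a white reference every 10 minutes.
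- Scan the attached blade, as you will in future, at three spots along a marked 5 cm section. Use the upper face over black backing, work quickly to limit heating, and average the scans. Keep to that face next term too, since flipping a leaf can shift NDII with no change in water. Wheat tends to read wetter underneath, but fescue may differ, so check on a few practice leaves.
- Cut that section and weigh it within a minute, or seal it in a preweighed tube.
- Image it flat at 300 to 600 dpi straight away, since shrinkage and rolling are major sources of error.
- Dry it at 65 to 70 °C for 48 hours or to constant mass, and cool it over desiccant before weighing.

Fit a simple NDII regression first, then partial least squares over about 1000 to 2400 nm, cross-validating by pot. Keep the simpler model unless the other is clearly better, then report RMSE and bias on the reserved pots.

Next term, sacrifice about 20 leaves spanning wet to dry before trusting the predictions. Correct a constant offset, but if the slope or scatter changes, add new samples and refit.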